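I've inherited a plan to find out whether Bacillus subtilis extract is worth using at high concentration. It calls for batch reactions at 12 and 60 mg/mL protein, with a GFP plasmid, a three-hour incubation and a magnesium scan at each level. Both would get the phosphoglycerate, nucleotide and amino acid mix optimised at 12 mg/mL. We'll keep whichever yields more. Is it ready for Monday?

One contestant gets a recipe made for it, and the other has to borrow that recipe. This is only fair if the optimum stays put as the mixture gets denser, and with interacting components it may not. The borrower can lose just because it was never tuned.

I know this happens in E. coli extract, where the best level of nucleoside triphosphates (NTPs) increases with extract concentration. Standard NTPs leave dense reactions yielding much less than dilute ones, and doubling or tripling them recovers much of the gap. With the mechanism uncertain, I can't assume Bacillus does likewise. If it does, though, we'd reject 60 mg/mL on an unfairly low number.

I'll add a check before Monday's comparison counts. NTPs come out of the mix and go back in at one, two and three times our usual level, at both extract concentrations. Any inhibition at 12 mg/mL is no reason to drop the high doses, since dilute E. coli extract is inhibited too. I'll do the magnesium scan around each best dose, because nucleotides bind it. If the pattern carries over, the 60 mg/mL reaction should peak at a higher NTP level on repeated days, and I'll judge each concentration at its own peak.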